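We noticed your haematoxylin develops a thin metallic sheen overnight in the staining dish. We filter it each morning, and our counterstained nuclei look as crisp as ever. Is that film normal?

Yes, that film is normal. It is typical of alum haematoxylins, particularly Harris, and forms as dye at the surface oxidises in the air and comes out of solution with the aluminium mordant. With nuclei as crisp as ever, there is no reason to replace the stain or change your timing.

Filtering each morning is exactly the right routine, because the film can otherwise cling to slides and leave blue-black flecks over the tissue. Ordinary filter paper, such as Whatman No. 1, is fine. Filter into a clean, dry dish before the first rack goes in, since deposit on the old dish's walls can flake back into the solution. If a little sheen returns during the day, draw a piece of filter paper across the surface to lift it off.

To slow it down, cover the dish between runs and keep it out of direct sunlight. If you stain only occasionally, store the working solution in a tightly capped bottle, separate from your unused stock. Draining racks well before they go in also extends its life, as carried-over tap water dilutes the stain and raises its pH.

Change the solution at your usual interval, or sooner if nuclei turn pale or brownish despite proper bluing, staining takes noticeably longer, or deposit keeps appearing on slides after filtering. A control slide kept from a fresh batch makes gradual fading easy to spot. Until then, carry on as you are.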